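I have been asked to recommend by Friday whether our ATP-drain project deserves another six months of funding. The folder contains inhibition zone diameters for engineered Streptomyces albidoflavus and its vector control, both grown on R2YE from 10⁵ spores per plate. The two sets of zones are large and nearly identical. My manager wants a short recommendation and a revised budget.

My recommendation depends on whether this assay could have revealed an improvement. Lawns that thick may starve themselves into making antibiotics, leaving the construct little to add visibly. I could end up cancelling something that works.

I will request a repeat at about 10³ viable spores per plate, plus LC-MS of both strains' extracts, because chemistry can differ where zones agree. Other labs report mixed results on crowding, so I also need 10⁴ and 10⁵ plates to see whether it activates our control. Friday's budget will cover that repeat, and the funding decision should follow it.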